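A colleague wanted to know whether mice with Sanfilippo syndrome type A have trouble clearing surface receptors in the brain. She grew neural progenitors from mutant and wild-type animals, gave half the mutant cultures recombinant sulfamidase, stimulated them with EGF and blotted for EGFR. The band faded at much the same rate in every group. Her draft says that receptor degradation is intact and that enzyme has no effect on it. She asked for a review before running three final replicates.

A receptor's band fades only after uptake, sorting, delivery and digestion, and receptors take different routes through those steps. Her blots therefore show only that progenitors degrade EGFR. Storage disease neurons can clear EGFR normally while retaining the coxsackievirus and adenovirus receptor (CAR), a defect that enzyme can correct and progenitors can lack. More EGFR replicates would never reveal it. I recommend this instead.

1. Pair EGFR, which is spread across the membrane, with CAR, whose entry depends on lipid rafts, actin and dynamin.
2. Differentiate the cells, and test both receptors in wild-type, mutant and enzyme-treated mutant neurons. Keep progenitors for comparison.
3. In separate wells, bind EGF or the CAR ligand, recombinant canine adenovirus type 2 fiber knob protein, at 200 ng/mL for 15 minutes at 4°C. Switch to ligand-free medium at 37°C to synchronize uptake.
4. Harvest at 0, 0.5, 4 and 24 hours for EGFR, and 0, 0.5 and 2 hours for CAR. These are progenitor settings, so adjust them until wild-type neurons show clear loss.
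5. Blot and calculate percent remaining as 100 × (receptor/actin at time t) ÷ (receptor/actin at baseline). Assess genotype and treatment separately for each receptor.
6. Stain each receptor with LAMP1 to check lysosomal delivery. Consider surface labeling and a lysosomal inhibitor control to separate failed uptake from failed digestion, and LC3-II as a separate readout.

The first two changes matter most. If only CAR persists, she should report a cargo-selective endolysosomal defect and judge rescue by whether sulfamidase restores CAR loss.

The evidence for this pattern is thin and comes from mucopolysaccharidosis VII, and entry route is an unproven explanation. Her mice may differ, which this experiment will check. Meanwhile, her draft should say, "EGFR degradation is preserved in mutant progenitors."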